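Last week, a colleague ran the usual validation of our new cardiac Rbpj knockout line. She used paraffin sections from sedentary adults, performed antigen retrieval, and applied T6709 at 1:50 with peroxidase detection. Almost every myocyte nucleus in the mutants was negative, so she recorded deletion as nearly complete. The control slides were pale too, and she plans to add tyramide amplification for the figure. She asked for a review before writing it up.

The deletion estimate is not yet supported, because the same scoring would classify her controls as knockouts. The likely cause is the clone. T6709 appears to recognize RBPJ in its Notch-activated state, and unstressed hearts give it little to detect even though they contain the protein. Tyramide is not a dependable remedy.

She should recut the blocks and use a total-RBPJ reagent, for example Cell Signaling's rabbit D10A4. After pH 9 heat retrieval and a 5% BSA block, it goes on overnight at 4°C, beginning at 1:300 and moving toward 1:2,000 if she amplifies. Secondaries follow for an hour at room temperature. With fluorescence, mouse anti-α-actinin, wheat germ agglutinin and DAPI will help identify myocyte nuclei.

Once control myocytes and mutant non-myocytes stain clearly, she can divide the positive myocyte fraction in mutants by that in controls and subtract the result from one.

Not every group sees the same clone behavior, so she should verify it by including T6709 on an adjacent control section and on injured heart.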